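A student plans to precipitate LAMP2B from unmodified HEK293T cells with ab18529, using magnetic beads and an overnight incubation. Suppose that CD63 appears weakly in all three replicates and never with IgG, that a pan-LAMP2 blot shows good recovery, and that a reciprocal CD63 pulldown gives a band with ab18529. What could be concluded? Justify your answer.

Model answer: Every observation that identifies the bait among its close relatives rests on the same antibody. If a reagent accepts a second family member, each test using it can repeat the mistake, so agreement between those tests adds little.

The second family member here is LAMP2A, which associates with CD63 and Alix. It would bring CD63 down reproducibly, be absent with IgG, and co-migrate with LAMP2B on the pan-LAMP2 blot. It could also supply the reciprocal band. The student therefore risks describing a LAMP2B complex that the data do not establish.

This is a practical concern, because ab18529 can precipitate substantial LAMP2A, probably by cross-reacting. For now, one can say only that CD63 co-precipitates with this antibody. Binding to LAMP2B is neither shown nor excluded.

The student should probe the eluate with anti-LAMP2A ab18528 and, if it is positive, repeat the pulldown in an exon 9A knockout whose input still contains LAMP2B and CD63. Loss of the band would indicate dependence on LAMP2A. Persistence there, together with loss in cells lacking LAMP2B, would support the assignment.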